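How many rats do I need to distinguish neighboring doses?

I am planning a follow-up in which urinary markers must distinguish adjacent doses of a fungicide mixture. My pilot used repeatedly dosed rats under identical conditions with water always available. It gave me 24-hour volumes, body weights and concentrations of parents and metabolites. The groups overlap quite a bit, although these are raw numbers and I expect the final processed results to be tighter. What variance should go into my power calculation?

Budget on the variance of the concentrations you already have. If the processing you mean is conversion to amount excreted, counting on it could leave you underpowered.

That conversion can weaken the dose relationship for most of a mixed panel. Even polar metabolites may lose, or gain only a few hundredths in R², leaving the great bulk of their unexplained variance intact. Standard housing and daylong collection probably smooth out much of the dilution, whereas absorption, metabolism and recovery still vary, and volume has errors of its own. Creatinine adjustment may do little either. The evidence is narrow, so settle the choice for each marker with your pilot.

1. Look for a dose trend in volume. If there is one, conversion will change the group differences as well as their variance.
2. Multiply concentration by volume to get amount. Try amount per kilogram too if doses were weight-based and weights vary.
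3. Among detected results, remove dose-group means from log concentration and log volume, leaving c and v. Your candidate variances are Var(c) for concentration and Var(c) + Var(v) + 2Cov(c,v) for amount.
4. Find the slope of c on v. Zero indicates flow independence and −1 pure dilution. Amount has the smaller variance only below −0.5.
5. Regress both measures on dose in the same rats, and bootstrap within groups to put an interval on the R² difference. Stay with concentration unless amount wins convincingly.
6. Review rank correlation and adjacent-group gaps. If the response levels off, the top doses may need another marker.

For the chosen measure, 80% power at a two-sided 5% level takes roughly n = 16s²/d² rats per group. Here s² is the pooled within-group log variance and d is the difference between adjacent mean logs. Confirm small values of n with a t-based calculation.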